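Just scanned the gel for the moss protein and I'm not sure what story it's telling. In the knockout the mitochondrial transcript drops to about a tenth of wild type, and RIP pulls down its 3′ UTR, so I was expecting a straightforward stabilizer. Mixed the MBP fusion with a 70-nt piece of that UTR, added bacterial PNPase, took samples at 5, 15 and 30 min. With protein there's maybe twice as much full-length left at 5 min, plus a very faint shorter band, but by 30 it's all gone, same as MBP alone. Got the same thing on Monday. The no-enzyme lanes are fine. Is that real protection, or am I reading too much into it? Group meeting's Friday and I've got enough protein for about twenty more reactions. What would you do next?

It looks like weak but reproducible slowing, though I wouldn't call it site-specific protection yet. The faint shorter band is your best lead, because a barrier should let PNPase trim up to the protein and stop. Extra full-length RNA could just reflect nonspecific coating.

Most likely PNPase is overwhelming a complex that occasionally lets go. Spend about four reactions on a gel shift titration in digestion buffer, since MBP fusions can be soluble yet largely inactive. Then use six at saturating protein, testing your current PNPase dose, a fifth and a twenty-fifth in duplicate. Prebind for 20 minutes, digest at 25 °C, and take aliquots at 2, 5, 15 and 30 minutes beside MBP controls.

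If the shorter band builds up only with your protein, size it and spend four more reactions comparing your UTR with an unrelated RNA. Keep the rest in reserve.

If binding is good but the band stays faint, RNA downstream of the site may be letting PNPase load and push through. Some plant proteins hold firm despite a tail, so check with an RNA ending 0 to 1 nt after the likely site, using the faint band as a guide. Confirm that it binds, then score full-length survival beside MBP and unrelated RNA controls.

If binding is poor or protection stays weak, check that your 70-mer spans the mature 3′ end, because a stabilizer usually sits right at that end and you may have clipped its site. Circular RT-PCR will map the end if it's unknown. After that, try cleaving off MBP or adding mitochondrial extract to supply a missing partner.

For Friday, say that the knockout and RIP support a stabilizer, and that two runs show a modest delay in degradation, with specificity still to be tested.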